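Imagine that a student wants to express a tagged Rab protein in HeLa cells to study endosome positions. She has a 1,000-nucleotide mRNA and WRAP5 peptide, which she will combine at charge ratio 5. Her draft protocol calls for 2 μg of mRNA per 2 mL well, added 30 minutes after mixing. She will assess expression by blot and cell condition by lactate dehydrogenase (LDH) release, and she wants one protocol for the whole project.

**What should she expect from the draft protocol?**

She should expect expression along with membrane damage. Fresh particles at this dose give about 20% LDH release or more, and 20% marks toxicity. She calculates it as 100 × (treated − untreated) ÷ (lysed − untreated), lysing with 0.1% Triton.

**What could she change?**

Her first choice is 1 μg, which is nontoxic fresh and gives equal or lower expression. Alternatively, she can store the mixed particles at 4 °C for 30 or 90 days, after which 2 μg causes very little release and still expresses. Overnight storage won't do this, and even a month is not a proven improvement on halving the dose.

**How should she decide if she wants more protein?**

She should run aged 2 μg, fresh 2 μg and fresh 1 μg from the same stocks on one plate and blot. If fresh 2 μg turns out nontoxic, she can skip aging. Otherwise, aged particles win only by being nontoxic and expressing more than fresh 1 μg in two batches. Without that result, she should use fresh 1 μg.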